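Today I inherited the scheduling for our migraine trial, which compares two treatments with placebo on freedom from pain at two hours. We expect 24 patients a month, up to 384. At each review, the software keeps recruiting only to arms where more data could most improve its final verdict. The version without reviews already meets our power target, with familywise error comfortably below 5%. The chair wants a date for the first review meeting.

The natural move is to book it after month one, since the total and final rule are unchanged. But dropping by expected loss can still inflate false positives, probably by freezing a misleading early estimate. I will simulate three identical arms with dropping on and the total held at 384, adding 24 patients to the first stage until at most 5% of runs declare any winner. Only then will I check power, tune any stopping threshold and validate on fresh runs. That first-stage size divided by 24 gives the months until we meet.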